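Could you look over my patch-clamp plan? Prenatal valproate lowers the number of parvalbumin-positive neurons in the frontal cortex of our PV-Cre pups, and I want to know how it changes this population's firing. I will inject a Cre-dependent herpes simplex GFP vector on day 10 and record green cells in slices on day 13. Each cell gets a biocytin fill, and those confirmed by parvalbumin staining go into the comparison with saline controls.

Your comparison could make firing look normal by excluding the most affected cells. Neurons that recently lost parvalbumin transcript and protein can still contain enough Cre to turn on GFP. You would patch them successfully and then reject them at the confirmation step.

Before recording, fix treated and saline pups on day 10. Stain for Cre protein together with parvalbumin protein, and with parvalbumin transcript on adjacent sections. For each animal, calculate the share of Cre-positive cells that lack the marker. If valproate raises that share without changing the Cre-positive total, your vector can reach affected neurons with no reporter allele.

Keep your fast vector and short interval. Patch green cells regardless of firing pattern, and analyze every technically sound recording. Use the parvalbumin stain to classify cells afterward, remembering that whole-cell recording can itself wash the protein out. Assess leak by injecting Cre-negative littermates.

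The final stain cannot tell you whether a cell lost its marker before or after injection. Cre retention also has only limited support, from neonatal mice, so repeat the Cre stain before moving to older animals.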